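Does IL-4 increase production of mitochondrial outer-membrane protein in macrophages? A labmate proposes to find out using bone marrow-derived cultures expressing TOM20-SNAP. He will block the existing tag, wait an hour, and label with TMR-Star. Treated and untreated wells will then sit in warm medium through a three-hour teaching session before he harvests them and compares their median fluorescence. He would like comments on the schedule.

The fluorescence left after a labeling pulse reflects both how much protein was made and how much survived until measurement. IL-4 could therefore appear to change production merely by changing disposal. In activated mouse CD8+ T cells carrying OMP25-SNAP, autophagy leaves a subset without its Oregon Green signal after two warm hours. His cells, reporter and dye differ, so he needs his own time course.

I would harvest one set of wells immediately after washing, chill them as a precaution, and acquire without delay. Untagged and freshly blocked macrophages should both fall well below the labeled sample.

Parallel wells should stay at 37°C with either 20 nM bafilomycin A or vehicle for 30, 60 and 180 minutes. At each time, he should subtract the matching untagged median and divide by that condition's background-corrected starting value. Slower decline with bafilomycin would indicate lysosomal loss, whereas flat vehicle curves would justify a warm washout in future.

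He should move the experiment to a free afternoon and judge IL-4 by the first clean reading.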